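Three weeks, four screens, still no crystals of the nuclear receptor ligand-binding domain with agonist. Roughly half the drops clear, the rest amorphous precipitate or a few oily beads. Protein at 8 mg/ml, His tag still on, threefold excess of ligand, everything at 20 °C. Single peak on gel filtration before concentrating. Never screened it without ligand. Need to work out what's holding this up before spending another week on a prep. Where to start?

My best bet is that the domain is still too flexible, so start by adding a coactivator peptide to the protein you have left. Half the drops being clear suggests 8 mg/ml is about right. An apo screen can wait, since these domains are usually less stable empty.

My suspects, in order, are these.

1. Helix 12 is still mobile. Agonist alone often fails to hold it in place. Add a threefold excess of an LXXLL peptide from SRC-1 or SRC-2, copying whichever was used in the closest PDB entry, and check the pH because peptide stocks can be acidic.
2. The tag or the ends are disordered. Cleave the tag if there's a site, then run reverse nickel and gel filtration. If limited proteolysis leaves a smaller stable core, or your boundaries run well past those of solved structures, the construct needs trimming.
3. The pocket is only partly filled. Threefold excess means little if the agonist is insoluble or competing with lipid from expression. Add it to protein at about 1 mg/ml, with DMSO under 2%, leave it overnight at 4 °C, then concentrate.
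4. The protein aggregates on concentrating. Your single peak predates that step, so you need DLS or another gel filtration run on the final sample. If it's aggregated, try 200 mM NaCl, 5% glycerol and 1 mM TCEP.

First comes a day of checks: aggregation, proteolysis, and a thermal shift comparing apo, agonist, and agonist plus peptide once you have it. A rise of a few degrees with each addition would support screening that complex.

Also repeat a few precipitated conditions with agonist but no protein, since a greasy ligand can crash out as its DMSO is diluted and prevent crystal growth. If those cloud and dilute loading doesn't cure it, a stock made with Cremophor EL, ethanol and PEG 400 may help. Recheck the thermal shift by a dye-free method, as surfactant could compete for the pocket.

Then set two screens with the cleaved complex at both 4 and 20 °C, plus a small grid around the oily conditions, which may be close. Any crystalline material becomes seed stock for rescreening. If two more weeks give nothing, the next prep should be a trimmed construct, with agonist present from lysis onward.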